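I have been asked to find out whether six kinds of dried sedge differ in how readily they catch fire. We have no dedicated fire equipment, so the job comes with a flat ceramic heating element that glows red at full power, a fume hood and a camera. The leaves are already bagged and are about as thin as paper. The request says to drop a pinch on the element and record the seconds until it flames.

Leaves this thin could flame as they land, and I would only be timing my hand. Extra runs would not fix that, so I need gentler heating. I will hold 0.2 g on wire mesh about 1 cm above the element, aiming for a thermocouple reading of 370–400 °C at the empty mesh. Those settings rest on limited epiradiator evidence, so I must try them here. If the finest sedge still lights immediately, I will raise the mesh, and if the coarsest only smoulders, I will lower it. Once delays clearly outlast placement, the height stays fixed.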